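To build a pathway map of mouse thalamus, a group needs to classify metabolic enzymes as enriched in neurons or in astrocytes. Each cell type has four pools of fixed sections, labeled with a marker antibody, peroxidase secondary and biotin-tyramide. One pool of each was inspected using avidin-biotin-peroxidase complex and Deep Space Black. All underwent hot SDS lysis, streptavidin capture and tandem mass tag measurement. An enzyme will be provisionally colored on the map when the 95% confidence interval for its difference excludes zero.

Calculate the intervals from all four pools per cell type, after confirming that the stained ones resemble their partners.

The reason follows from how the signal arises. A protein's intensity depends on its abundance, its biotinylation and its recovery. The first two are settled before staining. Recovery could suffer from precipitate or bound avidin, but avidin binds noncovalently and probably lets go in hot SDS, whereas the biotin remains attached.

We can therefore write log intensity = cell-type mean + δs + error, where s is 1 for stained pools and 0 otherwise, and δ should be near zero.

Subtracting an unstained pool from a stained partner leaves δ plus noise, while subtracting two unstained partners leaves noise alone. Compare those distributions, inspect totals before normalization, and confirm clustering by cell type. If a consistent excess appears, fit δ or omit the stained pools. Evidence is sparse, so δ may be slightly different from zero for some enzymes.

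With δ negligible, the interval's half-width is t × SD × √(2/n). Four pools give 2.45 × 0.707 = 1.73 SD, and three give 2.78 × 0.816 = 2.27 SD. Automatic exclusion thus widens intervals by about 30% and leaves real differences uncolored. If the pools share one mouse, these intervals describe technical variation only.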